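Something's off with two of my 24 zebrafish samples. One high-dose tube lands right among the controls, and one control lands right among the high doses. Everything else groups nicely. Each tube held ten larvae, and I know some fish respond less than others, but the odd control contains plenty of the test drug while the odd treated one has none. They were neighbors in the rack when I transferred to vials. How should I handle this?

Those two were almost certainly swapped during transfer. A weak responder would still contain the drug, and carryover wouldn't explain its absence from the treated sample.

1. Check the vial labels and autosampler positions against the run list, in case the mix-up happened at loading.
2. If any extract remains in the original tubes, run a fresh aliquot of each with a blank between them. Drug in the original treated tube and none in the control confirms the swap. Reinjecting the same vials won't test for a transfer error.
3. If confirmed, correct the sample sheet, leave the raw files untouched and record why.
4. If nothing remains, relabeling is still defensible from the drug measurements and rack positions, though clustering alone wouldn't justify it. Report the correction and show that your conclusions hold with both samples excluded. If drug uptake is itself your endpoint, exclude them unless you can confirm the swap independently.

Remove the drug and its metabolites from the feature table before testing for biological effects, since they can separate the groups by themselves.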